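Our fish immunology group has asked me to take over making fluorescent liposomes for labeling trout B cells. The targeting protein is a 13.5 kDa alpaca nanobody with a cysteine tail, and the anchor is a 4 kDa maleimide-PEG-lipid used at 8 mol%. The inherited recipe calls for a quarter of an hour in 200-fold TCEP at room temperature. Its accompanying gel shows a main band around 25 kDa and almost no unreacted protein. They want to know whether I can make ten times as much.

Before scaling up, I need to account for that band. One anchor should give 17.5 kDa, two 21.5 and three 25.5. Three is chemically plausible, since TCEP may have opened the core disulfide as well as freeing the tail. A dimer, at 27 kDa, would be uncomfortably close, so I need a control without liposomes, and mass spectrometry if the identity stays unclear. Either way, the missing free band does not tell me that we made the right thing.

My main changes will be gentler reduction and fewer maleimides. I will keep the TCEP excess, try 5 minutes at room temperature and 15 on ice against the inherited timing, and spin-desalt straight away. Each portion goes onto the old liposomes and onto ones with 4 mol% each of maleimide- and methoxy-PEG-lipid. I will couple at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then quench with 100-fold cysteine over maleimide.

On the undialyzed gel, I want most protein conjugated and most conjugate near 17.5 kDa. These settings may not suit every nanobody, so that gel and a specificity check on trout cells will decide what I scale up.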